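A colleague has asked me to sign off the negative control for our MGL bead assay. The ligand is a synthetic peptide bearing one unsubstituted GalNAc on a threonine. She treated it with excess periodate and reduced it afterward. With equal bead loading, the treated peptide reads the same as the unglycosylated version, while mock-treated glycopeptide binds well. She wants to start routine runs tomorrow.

I would hesitate with something like a galactose-rich hemocyanin, where periodate leaves resistant inner sugars and MGL binding can increase, perhaps because they become exposed. Here, though, the entire glycan is one GalNAc. Its free hydroxyls at positions 3 and 4 make it cleavable, and no other sugar lies underneath. I can take the loss at face value: binding requires intact GalNAc, as the unglycosylated peptide also indicates. I'll approve the control and have her subtract its signal from the mock-treated signal to obtain sugar-dependent binding.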